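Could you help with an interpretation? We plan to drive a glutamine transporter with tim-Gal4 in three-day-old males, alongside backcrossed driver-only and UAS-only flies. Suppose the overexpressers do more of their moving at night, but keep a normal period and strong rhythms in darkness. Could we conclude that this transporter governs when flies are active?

Your controls lack the entire overexpression, whereas your claim concerns one protein's identity. Such comparisons credit an agent with whatever any substitute would do. In malaria parasites, a candidate gene-activating domain can look effective when the DNA-binding protein carrying it activates the reporter alone.

Your transporter could likewise inherit an effect of simply making protein, although that explanation is untested. With tim-Gal4, unrelated proteins can shift day/night activity without disturbing period or rhythm strength, and neither parental control reveals this.

You could report a shift of unresolved specificity. To go further, record matched tim-Gal4 crosses to UAS-lacZ and UAS-luciferase alongside yours, with every parental control. Assign the transporter a role only if it consistently differs from both, as well as from its parents.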